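Chemical preservation can remodel one part of a specimen and spare the next. In fruit flies, fixed clock neurons keep their overall branching but lose their hairlike protrusions, probably because these are hard to stabilise. Counting more brains only repeats the undercount.

In muscle embedded in Technovit 9100 resin, X-ray peaks from the contractile filaments persist at smaller spacings, whereas collagen's peaks can vanish by an unknown mechanism. In neither specimen does one component vouch for another.

**Exercise.**

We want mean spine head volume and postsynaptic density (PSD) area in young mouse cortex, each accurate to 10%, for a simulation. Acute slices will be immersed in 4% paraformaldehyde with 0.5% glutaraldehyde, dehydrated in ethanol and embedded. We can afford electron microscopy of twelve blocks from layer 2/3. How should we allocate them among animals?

**Solution.** Every replicate would share one preparation. Any distortion introduced there recurs in each block, so averaging cannot remove it. Heads and PSDs, like filaments and collagen, are different materials undergoing the same treatment. Twelve mice could give a precise head volume that is about 45% too low, beside a correct PSD area. Unlike the fly's protrusions, though, the heads remain, and can be calibrated.

Immersion fixation with dehydration can shrink heads without shrinking PSDs, although findings vary among laboratories. Spend some blocks checking: for example, take two from each of six mice, one processed chemically and one high-pressure frozen. Measure roughly 300 profiles per condition, match the head area distributions, and compare PSD lengths independently. Until then, use ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs.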